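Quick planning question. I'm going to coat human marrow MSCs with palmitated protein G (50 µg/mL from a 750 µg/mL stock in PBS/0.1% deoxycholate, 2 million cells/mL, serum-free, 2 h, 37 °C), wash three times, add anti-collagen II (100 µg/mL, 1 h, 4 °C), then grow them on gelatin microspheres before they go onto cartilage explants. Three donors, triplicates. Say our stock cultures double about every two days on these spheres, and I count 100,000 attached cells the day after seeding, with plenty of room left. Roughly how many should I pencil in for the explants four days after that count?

Four days at a two-day doubling time gives two doublings, so 100,000 attached cells would become 400,000. Because the count is taken the day after seeding, losses from coating, washing and failed attachment are already largely included. If the harvest nevertheless fell short, with a good starting count and agreement among donors, the unseen step would be the assumption that coated cells divide as fast as uncoated stock.

The palmitate anchor could, in principle, disturb the membrane enough to slow division without preventing attachment. Halving the yield would require a further two-day arrest or a doubling time of four days. That is unlikely for a noncovalent coat sitting in the outer leaflet, which leaves the adhesion and growth factor receptors chemically unaltered and is progressively shed, internalised and diluted. Any brief setback should fall mostly before the count, and even another half day of lag would leave roughly 340,000 cells. The same turnover makes a lasting effect on differentiation unlikely.

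Deoxycholate carried over from the stock could also cause injury that an attachment count misses. However, the fifteenfold dilution leaves about 0.007%, or 0.16 mM, well below the millimolar range in which it forms micelles and dissolves membranes. Exposure lasts only two hours and is followed by three washes. Any cells killed outright would be missing from the starting count, and a sustained arrest among the survivors is improbable.

Neither concern justifies discounting the stock growth rate, and the spheres have room for the expansion. Pencil in roughly 400,000 cells on the spheres four days after the count.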